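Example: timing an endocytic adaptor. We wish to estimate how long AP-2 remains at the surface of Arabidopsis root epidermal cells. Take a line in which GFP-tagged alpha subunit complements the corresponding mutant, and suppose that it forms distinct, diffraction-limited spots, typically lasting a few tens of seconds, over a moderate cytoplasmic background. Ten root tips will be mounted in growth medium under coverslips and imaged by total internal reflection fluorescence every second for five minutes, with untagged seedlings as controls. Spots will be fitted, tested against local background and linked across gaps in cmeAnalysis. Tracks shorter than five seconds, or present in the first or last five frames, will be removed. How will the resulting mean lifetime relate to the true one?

The measured mean should be a reasonable estimate of the true lifetime of AP-2 spots that persist for at least five seconds, probably falling a little short of it.

The step that most invites suspicion is the removal of tracks touching either end of the movie. Their full durations are unknown, so they cannot simply be averaged in, but long events are more likely to touch an end, and discarding them favours short ones. The size of this bias depends on how lifetimes compare with the usable window, here about 290 seconds. A 20-second event fits within it for 270 seconds' worth of starting times, and a 40-second event for 250, so the longer is under-represented by only about 7%. For an illustrative true mean of 30 seconds and standard deviation of 15 seconds, the mean falls by roughly one second. Even with a standard deviation of 30 seconds, it falls by only three or four. The loss would be serious if events lasted for minutes, but these last tens of seconds.

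The other steps also suit this timescale. Imaging every second samples a typical event dozens of times, and gap closing keeps a briefly missed spot from being counted as two short events. The faintest moments of arrival and departure will escape detection, which may trim a few seconds, but distinct spots over a moderate background should be followed for most of their lives. The five-second minimum pushes the mean the other way by excluding noise and fleeting visits, and it defines which events the estimate describes. Complementation gives good reason to think that the tagged adaptor works normally.

We can therefore calculate a mean for each root and report the average and spread across the ten, stating the five-second cutoff, as our estimate of AP-2 residence time.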